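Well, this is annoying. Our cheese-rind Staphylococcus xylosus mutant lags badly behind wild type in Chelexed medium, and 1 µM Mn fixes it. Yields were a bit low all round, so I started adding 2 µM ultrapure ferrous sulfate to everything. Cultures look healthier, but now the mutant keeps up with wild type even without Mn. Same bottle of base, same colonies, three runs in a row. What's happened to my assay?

Most likely the iron is masking the defect. Your original medium was probably short of both iron and manganese, as the low yields suggest, and even 1 µM iron can be enough to rescue a mutant that copes poorly with low manganese. The mechanism is uncertain, but iron can stand in for manganese in some enzymes, and it supplies haem for catalase and respiration, so iron-fed cells may need much less manganese. The assay was probably reporting something real, but you've relieved the stress that exposed it. Leave the iron out of both precultures and assay, and I'd expect the lag to return.

The other candidate is manganese arriving with the iron. Ultrapure salt at 2 µM should contribute very little, but the water, acid or glassware used for the stock could add enough. Three runs with the same stock wouldn't rule that out.

I'd run both strains in a grid of 0, 0.1, 0.25, 0.5, 1 and 2 µM iron against 0, 1, 10, 100 and 1,000 nM manganese. Make the iron fresh in plastic, in dilute trace-metal-grade HCl, and include your current stock at 2 µM and an acid-only control. Use washed cells from low-manganese precultures, without the extra iron, starting at about OD 0.01.

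If only the current stock erases the lag, it's contaminated and you just need to replace it. If fresh iron does too, and rescue by manganese takes tens of nanomolar or more, the salt can't plausibly be carrying enough and iron itself is responsible. If a nanomolar or so rescues, get the stock checked by ICP-MS. Should the lag be missing even without iron, suspect that the base bottle has picked up manganese, or that the precultures are carrying more over.

For routine work, go back to the original medium, or take the lowest iron concentration that gives acceptable yield while preserving a gap that manganese closes. Describe it as low in both metals. To tie the defect to manganese, check whether the mutation hurts more in a strain lacking its manganese importers. If you must keep 2 µM iron, try raising manganese demand with paraquat, titrated to a dose that wild type barely notices, because superoxide defence leans on manganese. Pilot that first, as oxidative stress can also reverse which strain does better.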